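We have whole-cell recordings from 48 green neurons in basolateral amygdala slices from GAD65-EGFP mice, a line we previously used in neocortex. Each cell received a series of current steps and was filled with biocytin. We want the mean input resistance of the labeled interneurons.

Most people would average all 48. But fluorescence reports transgene expression, which here also occurs in apparent principal neurons. If these form a fraction p of recordings, then

pooled mean = (1 − p) × interneuron mean + p × principal mean.

The bias is therefore p times the difference between classes, however many cells you record. Limited evidence puts p near one third, so measure it by CaMKII staining. Then classify each fill, and average only sparsely spiny cells with VGAT-positive boutons. Report densely spiny, CaMKII-positive cells and unresolved cells separately.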